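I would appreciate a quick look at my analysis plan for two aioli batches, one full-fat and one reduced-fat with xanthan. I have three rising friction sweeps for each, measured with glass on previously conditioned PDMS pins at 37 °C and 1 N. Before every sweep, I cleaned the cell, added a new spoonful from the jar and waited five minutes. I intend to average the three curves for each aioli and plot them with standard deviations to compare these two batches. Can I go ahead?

You added a new spoonful before every sweep, so all your curves describe nearly intact aioli with the same history. Averaging becomes misleading when one portion is swept repeatedly, because thickened and full-fat emulsions change at different rates as they are worked. None of your portions had a second pass, so yours are replicate measurements of each batch.

Go ahead and calculate (μ₁ + μ₂ + μ₃)/3 and the standard deviation at each speed, then plot both batches against log speed. With the pins already conditioned, there is no reason to omit a curve.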